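In glycine-rich silk repeats, ColabFold's MMseqs2 search leaves the repeats almost unaligned, and AlphaFold2 draws them as coil. Jackhmmer finds hundreds of times more sequences, mostly covering the repeats, and the prediction becomes a consistent β-solenoid at low confidence (pLDDT around 50). The alignment determines which answer you get, so the coil is not evidence of disorder, and the shallow search does not mean similar sequences are absent.

Use Jackhmmer for such repeats. The two searches normally use different databases, so the comparison is not like-for-like, and either program or databases could explain the gap. The solenoid broadly fits diffraction and NMR data for silk's pre-spinning form, but remains a candidate. Better coverage does not establish accuracy, since hits may share only amino acid composition.

The fragment size, filters and model settings below are workable, but not shown to be better than others.

1. Divide long proteins into fragments below 1,000 residues, keeping domains whole and repeats unmasked.
2. Search each fragment with Jackhmmer against UniRef90, small BFD and MGnify, and merge the hits.
3. Filter at 50% minimum query coverage and 20% minimum identity.
4. Count the non-gap sequences at each position. If a short flanking domain loses its homologues, first try lowering the coverage threshold. If the repeats remain almost uncovered, treat their prediction as uninformative.
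5. Predict five models with eight ensemble passes, which resample the alignment and differ from recycles. Relax the models with Amber.
6. Compare topology across models, independent runs and other repeat domains. Agreement shows reproducibility rather than accuracy.
7. Report the search method, alignment depth and pLDDT for each domain, and say when a fold depends on the alignment.

Before claiming a structure, test it against diffraction, NMR chemical shifts, NOE contacts and electron microscopy dimensions in the relevant physical state. Do not rely on atomic details at this confidence.

The search effect is known to hold for a fragment containing the N-terminal and first repeat domains of Bombyx mori fibroin heavy chain, with the filters above. Jackhmmer is also the best bet for other poorly covered repeats, but check before relying on it with other proteins, filters or software versions. In those cases, run one fragment through both searches with identical prediction settings, and compare depth and pLDDT per residue. A fold that appears as depth rises depends on the alignment, whereas coil that persists despite deep coverage needs another explanation, such as real disorder.

MMseqs2 remains a sensible choice where it already covers your region deeply. When repeats come back as coil with little coverage, keep them in, rerun with Jackhmmer, and treat any recurring fold as a hypothesis to test experimentally.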